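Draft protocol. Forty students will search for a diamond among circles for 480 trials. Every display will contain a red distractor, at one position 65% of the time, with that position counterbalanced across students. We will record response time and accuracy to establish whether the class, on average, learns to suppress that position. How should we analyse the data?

Comments. The natural measure is a reduction in a cost, and reductions tend to be larger in people whose cost is larger. That misleads when people are ranked: strong attentional capture can pass for good learning. Correlating suppression with another ability therefore requires distractor-absent trials to adjust for capture, and reliability checked without extreme participants.

This draft, though, asks only about the class average, with each student serving as their own control. No difference between people is being interpreted, and group-level suppression is robust. The standard analysis will do.

1. Find each student's mean correct response time for frequent and rare distractor positions.
2. Subtract frequent from rare.
3. Report the mean difference, its confidence interval and a paired test.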